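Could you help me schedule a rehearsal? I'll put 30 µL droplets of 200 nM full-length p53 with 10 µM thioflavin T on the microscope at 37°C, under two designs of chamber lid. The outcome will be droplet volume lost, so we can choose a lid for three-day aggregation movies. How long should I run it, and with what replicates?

Your protein will assemble with its probe present, and a probe that binds reacting molecules can change their behaviour. Indeed, 10 µM thioflavin T can inhibit p53 aggregation, which is why measurements of that reaction should use the least detectable amount, starting at 1 µM.

For inhibition to mislead you, though, your answer must depend on how much protein aggregates. Yours depends on water escaping past a lid, and the state of a trace of protein won't alter that.

Keep this mixture for the rehearsal. Run, say, three separately sealed chambers per design for the full 72 hours, count each chamber as one replicate, and choose the lid that loses least.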